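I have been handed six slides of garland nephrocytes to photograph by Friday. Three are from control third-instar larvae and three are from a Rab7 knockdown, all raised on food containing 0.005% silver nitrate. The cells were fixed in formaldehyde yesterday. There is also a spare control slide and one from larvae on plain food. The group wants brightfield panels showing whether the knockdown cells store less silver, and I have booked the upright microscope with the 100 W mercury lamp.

My instinct is to keep silver away from UV, but that could spoil this comparison. Unexposed inclusions can be just yellowish, so a loaded control might look nearly as empty as the knockdown. Brief UV turns them permanently brown. I need to give it on purpose, and equally.

I will warm up the mercury lamp and find each cluster in brightfield, since hunting under DAPI would dose them unevenly. With the 40x in place, I will open the shutter on the DAPI cube for a timed 10 seconds, close it, and take a brightfield focus stack. Camera settings will be fixed on a developed control. Every cluster gets this, even apparently empty ones, with the same attenuation and field diaphragm and no overlapping exposures.

Ten seconds is not a proven optimum, so I will first photograph the spare at 0, 5, 10, 20 and 40 cumulative seconds and adopt the time where darkening stops. The plain-food cells should show no brown granules after the same dose. I will not treat darkness as proportional to silver.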